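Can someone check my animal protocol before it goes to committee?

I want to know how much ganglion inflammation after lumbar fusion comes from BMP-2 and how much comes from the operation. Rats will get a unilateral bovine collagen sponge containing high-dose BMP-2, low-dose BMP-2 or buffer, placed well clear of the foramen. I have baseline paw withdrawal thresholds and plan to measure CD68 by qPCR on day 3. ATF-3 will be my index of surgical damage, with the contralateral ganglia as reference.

Best answer: Add an arm that gets the complete operation, including any decortication, but no sponge. Without it, your buffer arm bundles surgery and implant together. Keeping clear of the foramen is no guarantee, because collagen wetted with buffer can raise macrophage numbers in ganglia and nerves it apparently does not contact. Nor can ATF-3 stand in for the missing arm. It can climb equally high with or without a sponge, even though more macrophages gather when one is present.

Next, widen the schedule. Day 3 suits drug-related inflammatory transcripts, but you also want roughly day 1 for injury and day 7 for macrophages, which may be inconspicuous earlier.

Then make histology your main macrophage readout. Divide ED1-positive cell counts by the area examined, doing so for the ganglion and the spinal nerve. CD68 qPCR can be equivocal when cell densities clearly differ.

Write the analysis into the protocol. Call the contralateral baseline B, the sponge-free arm S, the buffer arm V and either BMP-2 arm D. For each endpoint, S − B estimates surgery, V − S estimates the implant, and D − V estimates what the drug adds. Should V match S for ATF-3 yet exceed it for ED1, operative damage is only part of the story.

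Keep testing paw withdrawal, and measure inflammatory genes too. Cells that appear once sensitivity has resolved, with those genes quiet, could be clearing material or repairing tissue.

Support for all this is narrow, so let your own V − S establish how much your product matters, and do not extrapolate to implants contained within a disc. Consider a saline-sponge arm if you need to isolate the acidic buffer, and a carrier-free BMP-2 arm if you want to test interaction.

If the committee refuses S and your implanted arms rise equally, report no detectable drug increment, identify the soaked sponge as a probable contributor, and acknowledge that it is confounded with surgery.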